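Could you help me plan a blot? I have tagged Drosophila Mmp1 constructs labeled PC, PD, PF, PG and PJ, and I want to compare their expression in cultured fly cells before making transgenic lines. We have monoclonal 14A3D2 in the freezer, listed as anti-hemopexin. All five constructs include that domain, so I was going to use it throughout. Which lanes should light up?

Start by translating your inserts and aligning them against the complete immunogen, which extends past the hemopexin domain. PD, PF and PG encode one protein, the form used for immunization, so expect all three to react. PC shares about 30 residues of its tail and is also recognized. PJ lacks that stretch and is missed, so trusting the domain label would make it look unexpressed.

Compare expression through the tags, with 14A3D2 in a second fluorescence channel. The epitope probably lies in that stretch, but confirmation requires deletion or peptide competition.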